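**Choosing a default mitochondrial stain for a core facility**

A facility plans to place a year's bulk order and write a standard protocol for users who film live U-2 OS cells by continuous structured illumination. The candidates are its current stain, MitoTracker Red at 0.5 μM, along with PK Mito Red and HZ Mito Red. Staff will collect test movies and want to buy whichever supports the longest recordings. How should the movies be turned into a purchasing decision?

Base the order on mean intensity within mitochondria, measured in every frame and plotted beside whole-cell intensity. Under this illumination the current stain shows up in the endoplasmic reticulum (ER) within tens of frames. Whole-cell readings count that fluorescence, so they can favor a product that lasts no longer in the structures users want to see.

**Procedure**

1. Load each candidate as the protocol would specify. PK Mito Red at 0.5 μM also reaches the ER, though later. The covalent HZ Mito Red, loaded at 10 μM for 30 min, shows no ER signal over hundreds of frames. Its chemistry and concentration both differ from the others, so adopt the dye and its loading together.
2. Make a mitochondrial mask for each frame. An automatic threshold is the first thing to try. Accept it only if dim mitochondria are included and bright ER is excluded.
3. Plot both curves, and tabulate frames to 20% loss and end retention. The latter catches late differences. The masked curve represents usable signal, with bleaching, leakage and swelling combined.
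4. Add a column for off-target signal, located by line profiles against an ER marker.
5. Add another for swelling, which can happen without visible leakage. Enter the frame at which full width at half maximum reaches 125% of the starting mitochondrial width.
6. Check the proposed settings by plotting unscaled whole-cell, mitochondrial and non-mitochondrial intensity from one movie. Compare an unexposed field in that dish with the opening frame. Outside signal that climbs only with exposure is driven by light, while a rise in both fields points toward time or loading. A merely relative increase may reflect existing signal or leakage masked by bleaching.

**Decision**

When the curves diverge, order the stain that performs best within mitochondria, and write its tested loading into the protocol.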